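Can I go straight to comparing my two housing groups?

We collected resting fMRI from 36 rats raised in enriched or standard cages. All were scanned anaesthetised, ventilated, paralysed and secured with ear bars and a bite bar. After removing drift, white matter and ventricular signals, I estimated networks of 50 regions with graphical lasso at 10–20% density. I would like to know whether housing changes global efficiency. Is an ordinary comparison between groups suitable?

The standard route is to fit the networks and compare efficiency directly, and its weakness appears when subjects differ in head movement. Graphical lasso metrics then tend to follow motion at around 5–25% density, with little dependence only in denser graphs. Supplying the global signal as another node does essentially nothing about that, while regressing it from each series beforehand reduces it.

Your rats, however, were paralysed with their heads fixed. Your densities fall in that range, but there are no meaningful differences in head movement to drive the problem. Go ahead with the ordinary comparison.

Tune each rat's penalty so that all animals reach the same densities, calculate global efficiency, and fit efficiency ~ housing at each density, accounting for shared cages. Report the differences with confidence intervals, allowing for the several densities tested, and include the realignment summaries as routine quality control. Motion gives you no reason to add global signal regression here, and that step could itself distort the housing difference.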